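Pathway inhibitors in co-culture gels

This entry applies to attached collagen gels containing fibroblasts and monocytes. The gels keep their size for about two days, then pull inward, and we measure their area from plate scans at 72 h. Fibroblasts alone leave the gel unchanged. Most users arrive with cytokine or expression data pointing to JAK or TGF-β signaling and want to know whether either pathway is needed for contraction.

The usual practice is to add inhibitor once at casting, but that dose cannot be assumed to cover later signaling. Tofacitinib can leave contraction intact when given at 0 h yet largely block it at 24 h. TGF-β receptor inhibition behaves the opposite way.

1. Cast drug-free gels and assign triplicates per donor to vehicle, early and delayed arms, so that timing is compared within donors.
2. Give 1 µM tofacitinib at 0 h (early) or only at 24 h (delayed), matching vehicle throughout. The delayed arm is the primary test. Daily redosing cannot safely replace it, because early exposure might itself alter the response.
3. Dose into the existing medium to retain secreted factors.
4. Include fibroblast-only gels as a baseline and 5 µM SB-505124 at 0 h to show that contraction can be inhibited.
5. Scan daily to confirm that dosing preceded contraction, then compare paired donor means of percent area lost at 72 h.
6. Verify phospho-STAT3 suppression in parallel gels before accepting a negative, since the pathway may have escaped inhibition.

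The timing evidence is limited, so try neighboring times too.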